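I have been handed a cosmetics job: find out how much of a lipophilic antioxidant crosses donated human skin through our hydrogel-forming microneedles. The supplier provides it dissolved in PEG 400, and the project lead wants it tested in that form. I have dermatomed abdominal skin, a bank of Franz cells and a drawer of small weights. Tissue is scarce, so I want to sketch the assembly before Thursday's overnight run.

I need the backing bathed while the tips stay in the tissue, since that is where they get water to swell. A drilled weight is tempting, but it could let them work free first, and I would waste skin on cells delivering nothing. Instead I will ring the inserted array with a 0.5 mm spacer for expansion, cover it with a stiff open grid, clamp that under the donor and then pour. The method's slim support comes from pig skin, so I will pilot one cell and look for swollen, seated needles.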